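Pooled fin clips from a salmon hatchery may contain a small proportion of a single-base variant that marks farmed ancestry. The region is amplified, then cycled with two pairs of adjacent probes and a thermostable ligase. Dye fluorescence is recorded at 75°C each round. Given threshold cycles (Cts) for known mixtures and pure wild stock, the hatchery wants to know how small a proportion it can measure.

Joined probes template further joining, so product grows exponentially and standards follow Ct = a + b × log10(f), where f is variant frequency.

False joins amplify too. Let about 25 wild-stock samples have mean Ct m and standard deviation s. A real signal must arrive before m − k × s, which gives

limit = 10^((m − k × s − a)/b),

with k = 3 for detection and 10 for quantification.

At 80% efficiency, advancing this background by two cycles multiplies the limit by 1.8², or about three, without altering the slope. Checking efficiency therefore misses the loss.

False joins can accumulate whenever active ligase meets transiently paired probes. That apparently includes the fluorescence read, even 5–10°C above their predicted melting temperatures, where ten extra seconds can cost that factor of three.

It follows that the read should be as brief as the instrument reliably permits. Also weaken transient pairing by designing one probe per strand to melt at 65–67°C and its partner at 69–70°C. This mechanism is inferred from limited evidence, so recalculate both limits at each read duration.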